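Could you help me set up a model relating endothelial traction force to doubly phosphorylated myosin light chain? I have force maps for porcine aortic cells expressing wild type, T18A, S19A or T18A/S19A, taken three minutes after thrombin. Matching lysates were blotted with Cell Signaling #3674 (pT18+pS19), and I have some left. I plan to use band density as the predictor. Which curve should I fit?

These densities arise from antibody binding to forms that migrate together, and on blots #3674 also binds S19A phosphorylated solely at T18. Expect signal from wild type and S19A only. Your predictor would therefore credit S19A with di-phosphorylation it cannot have.

Before fitting anything, separate the remaining lysates on Phos-tag gels and confirm that the S19A signal runs with one phosphate. Probe for total MLC and use the two-phosphate density divided by all three forms' summed density as your predictor. Apparent specificity in native lysates or staining cannot validate mutant blots.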